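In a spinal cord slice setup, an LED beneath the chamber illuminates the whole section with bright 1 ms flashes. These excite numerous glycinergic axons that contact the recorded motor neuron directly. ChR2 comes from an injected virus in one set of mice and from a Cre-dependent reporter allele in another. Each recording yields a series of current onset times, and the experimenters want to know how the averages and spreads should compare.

Start by writing the onset on sweep i as Lᵢ = T + P + eᵢ. Here T is the typical time for light to bring axons to threshold, P is the typical time for conduction and release, and eᵢ is a fluctuation with mean zero.

The mean latency is then T + P. Because T and P are constants within a cell, the jitter is just SD(e).

Now change the expression route. Less ChR2 would charge the membrane more slowly, replacing T with T + c. The mean becomes T + P + c, but c cancels when that mean is subtracted from each sweep. The jitter is still SD(e).

Expecting jitter to grow with latency therefore requires a further assumption, namely that e grows too. Bright light should keep spiking reliable, and summation over many axons smooths differences, leaving mainly fluctuations of the shared pathway.

So predict later reporter currents with similarly low jitter. The assumption about e has limited experimental support and may fail with dim light or sparse inputs. Test it by comparing per-cell standard deviations of single-sweep onsets at matched power.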